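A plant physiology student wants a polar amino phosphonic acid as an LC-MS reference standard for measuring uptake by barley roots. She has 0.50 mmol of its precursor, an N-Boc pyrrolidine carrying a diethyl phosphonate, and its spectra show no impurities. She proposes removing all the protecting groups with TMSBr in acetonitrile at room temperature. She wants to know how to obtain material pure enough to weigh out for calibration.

**Question 1. What could compromise her standard under such mild, base-free conditions?**

Cleaving the esters produces 1.0 mmol of ethyl bromide, which shares the flask with the newly exposed amine and can alkylate it. The dry mixture need not contain enough acid to protect the nitrogen by protonation. Any N-ethyl product survives evaporation and probably follows the target through extraction or simple desalting, so her weighed standard would contain less analyte than she thinks.

**Question 2. How should she run the reaction?**

She should trap the ethyl bromide as it forms, using 3-mercaptopropyl silica together with triethylamine. The base presumably promotes formation of a silica-bound thioether, while base without thiol could encourage amine alkylation.

The silica mass is the required thiol divided by its loading. Four equivalents is 2.0 mmol, or 2.0 g of dry silica at 1.0 mmol/g. She mixes this with the precursor and 2.0 mmol of triethylamine under nitrogen, adding dry acetonitrile until the slurry moves easily. She drips in 4.0 mmol of TMSBr at 0 °C and stirs at room temperature until quenched aliquots show loss of Boc and both ethyl esters by LC-MS. If progress stops, she adds more TMSBr.

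Next she filters, rinses with acetonitrile, evaporates and stirs the residue in aqueous methanol for an hour. She recovers adsorbed product by washing the silica with aqueous methanol, then removes triethylammonium salts from the combined material by ion exchange.

**Question 3. How can she tell whether it worked?**

The precedent is confined to piperidines and does not prove that both additives are essential, so she should check a small portion first. N-ethyl product and monoethyl ester both add 28 mass units, but their ethyl methylenes appear near 3.2 and 3.9 ppm respectively. She examines these after desalting, because triethylammonium resembles N-ethyl, and uses COSY if ring protons overlap. One phosphorus peak is insufficient. Persistent alkylation calls for more thiol and less time.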